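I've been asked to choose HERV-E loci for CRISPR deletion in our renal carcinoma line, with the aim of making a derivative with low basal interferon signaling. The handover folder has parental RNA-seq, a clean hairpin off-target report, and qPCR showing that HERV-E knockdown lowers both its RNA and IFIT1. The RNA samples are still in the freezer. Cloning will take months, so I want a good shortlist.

I should measure other endogenous retrovirus families in those samples before choosing loci. The hairpins may have lowered unrelated families too, possibly through interferon or NF-κB feedback, though that is unproven. I'll pick about five expressed families regardless of sequence similarity, use primers that cannot amplify HERV-E, and calculate 2^(−ΔΔCt) for each hairpin against reference genes and the non-targeting control. If others dropped, HERV-E may supply little of the active RNA, and my shortlist must consider them. If their confidence intervals exclude meaningful losses, I'll proceed with HERV-E.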